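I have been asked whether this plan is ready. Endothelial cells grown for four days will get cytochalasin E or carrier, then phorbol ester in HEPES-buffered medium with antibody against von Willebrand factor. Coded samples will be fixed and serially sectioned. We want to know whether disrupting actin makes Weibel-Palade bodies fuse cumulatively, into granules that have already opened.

I notice that something included only for measurement will be acting on live cells in both groups. It is tempting to assume that it cancels, but an intervention can affect two conditions unequally. Electrically pacing cultured heart cells at one rate can mask a genetic difference in beat length, probably by cutting short the voltage drift that produces it.

Our shared intervention is the antibody, which traps cargo at the exit. Pacing shrinks a difference, whereas this is known to enlarge one when actin is disrupted. We would get a convincing positive and wrongly announce that actin normally prevents cumulative fusion.

I cannot explain it away by granules lingering, either. Cytochalasin alone leaves them open for minutes, and cumulative events stay near 10%. It takes drug and antibody together to reach roughly half, probably because stuck cargo holds up clathrin-mediated membrane retrieval.

I will send the plan back with drug and carrier each tested with and without antibody during stimulation. Every sample will get antibody and 10 nm gold after fixation, with no permeabilisation. We will score the fraction of fused granules touching another, and answer the actin question from the cells that secreted without antibody.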